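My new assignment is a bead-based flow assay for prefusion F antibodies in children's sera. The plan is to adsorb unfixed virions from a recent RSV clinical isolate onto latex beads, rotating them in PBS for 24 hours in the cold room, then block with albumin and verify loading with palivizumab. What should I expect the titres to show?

I notice that a conventional incubation is followed by a check on amount alone. Temperature can ruin one susceptible structure while everything robust passes inspection. On Western blots, a hydrophobic protein can go missing after warming to only 37 °C, probably through clumping, beside a perfect loading control.

Palivizumab binds either F conformation, so my beads could look fully loaded and still give falsely low titres.

Many RSV isolates deteriorate faster at 4 °C than at 20 °C, and a sensitive one loses much of its prefusion signal in a day while keeping its total F. On beads, that remains a suspicion. I'll compare both temperatures at zero, 12 and 24 hours, staining triplicates with prefusion-specific AM22 or palivizumab. Meanwhile I'll adsorb for one to two hours at 20 °C and use the beads immediately.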